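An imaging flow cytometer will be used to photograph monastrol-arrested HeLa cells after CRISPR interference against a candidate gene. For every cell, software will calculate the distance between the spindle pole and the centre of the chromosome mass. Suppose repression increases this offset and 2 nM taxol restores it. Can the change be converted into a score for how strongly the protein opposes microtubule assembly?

The offset measures asymmetry. Converting it into opposition to assembly requires that only losing an inhibitor increases it. Yet in HeLa monoasters, losing the promoter DRG1 also causes taxol-rescued asymmetry. Opposite roles can thus share one readout, whatever instrument records it. As outcomes vary among labs, test for faster growth by timing EB3 comets in your repressed and control mitotic cells. Derive the protein's role separately, from agreement between purified-protein assembly assays and spindle regrowth after cold. Use the offset to score involvement in spindle dynamics alone.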